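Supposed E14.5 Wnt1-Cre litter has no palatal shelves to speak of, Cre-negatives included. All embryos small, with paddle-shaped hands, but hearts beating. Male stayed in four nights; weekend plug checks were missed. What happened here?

Most likely the litter is simply younger than you thought. A missed weekend mating could make them E11.5 to E12.5, when the hands are paddles and the shelves are barely budding. Beating hearts and identical Cre-negatives fit normal young embryos.

Stage them by the limbs: a smooth handplate suggests E11.5, an angular one with digit rays E12.5, and separated fingers E14.5. Counting tail somites behind the hindlimb helps too, with about 18 at E11.5 and 30 at E12.5. Keep them as an early time point.

Next time, pair overnight only when someone can check plugs early, and separate each morning. Weigh females at pairing and palpate before harvest. Only if a securely dated litter looks the same would I investigate the dam's health or the colony.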